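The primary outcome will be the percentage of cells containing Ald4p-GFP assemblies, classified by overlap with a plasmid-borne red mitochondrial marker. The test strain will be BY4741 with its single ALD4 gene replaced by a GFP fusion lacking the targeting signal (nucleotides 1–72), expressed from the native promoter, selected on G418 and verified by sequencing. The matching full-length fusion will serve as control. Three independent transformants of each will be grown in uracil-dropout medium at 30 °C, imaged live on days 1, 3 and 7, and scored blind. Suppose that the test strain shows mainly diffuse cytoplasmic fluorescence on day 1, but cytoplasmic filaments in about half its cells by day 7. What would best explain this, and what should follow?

Removing the first 24 codons removes the presequence that directs Ald4p into mitochondria. The diffuse cytoplasmic fluorescence on day 1 shows that the truncated fusion is translated and largely excluded from the organelle. Over the following days, glucose is exhausted, the native ALD4 promoter is derepressed and the cells enter stationary phase. Rising protein concentration, together with a more acidic and crowded cytoplasm, would favour polymerisation of an enzyme already capable of forming filaments.

One concern is that the filaments are actually mitochondrial but appear cytoplasmic because the red marker fades or its plasmid is lost. This would require substantial import without a presequence, along with marker failure in about half the cells. Uracil selection limits plasmid loss, and the day 1 distribution argues against efficient import. Scoring cells with clearly labelled mitochondria, alongside the full-length control, makes this explanation unlikely.

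Another is that the structures reflect GFP-driven association or aggregation in dying cells. Misfolding and death more typically produce irregular foci or diffuse autofluorescence than elongated filaments, and GFP alone does not normally form them. A weakly dimerising tag could shift the assembly threshold and hence the percentage, but is unlikely to account for the underlying ability to polymerise.

The best explanation is that Ald4p can assemble outside mitochondria, with the delay reflecting accumulation of the protein and the conditions of stationary phase. Mitochondrial import is therefore not required for assembly of this fusion. The planned comparison should proceed, followed by immunoblotting across days 1, 3 and 7 to relate abundance to filament frequency. Returning day 7 cells to fresh glucose medium would test reversibility, and a monomeric or small epitope tag would establish how much GFP affects the frequency.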